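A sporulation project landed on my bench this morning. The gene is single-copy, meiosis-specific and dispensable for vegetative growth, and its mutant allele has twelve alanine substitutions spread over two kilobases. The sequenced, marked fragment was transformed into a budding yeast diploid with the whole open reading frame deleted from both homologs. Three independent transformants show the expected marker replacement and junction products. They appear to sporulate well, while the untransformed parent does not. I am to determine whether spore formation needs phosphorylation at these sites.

Both homologs lacked the whole reading frame before the fragment went in. That settles the question I would otherwise ask about a long allele with scattered changes entering a diploid.

With an essential gene, the recipient would normally be heterozygous. Its remaining wild-type copy could erase some substitutions through recombination or repair, even with perfect marker exchange and junction PCR. I would then distrust a normal phenotype until I had sequenced the whole allele from the final haploids, and I would use a centromeric plasmid if sites kept reverting. Here the second chromosome has no serine or threonine codons from this gene to donate. I can keep the integrated strains and run the usual comparison.

My order of work is as follows.

1. I will file the ordinary confirmation sequence for the new strains, as I would after any construction. I see no reason for a reversion survey or a plasmid version.
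2. I will integrate the wild-type gene with the same marker into the same parent, so that mutant and control each have one copy. The untransformed diploid will be my negative control.
3. I will sporulate all three transformants alongside the controls, count at least two hundred cells per culture, and divide asci by total cells counted. Dissecting tetrads will give me spore viability.
4. I will blot at least three independent meiotic samples per genotype. If the protein shows a phosphorylation shift, I will divide shifted signal by its total signal and normalize to wild type on the same gel. This is only a proxy, and some shift may persist.
5. I will follow nuclear divisions over time and check localization, since an endpoint count could hide a delay.

If the mutant matches its control, I will write that phosphorylation at these twelve sites is unnecessary for spore formation under our conditions. Unmapped sites or a parallel pathway could still contribute.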